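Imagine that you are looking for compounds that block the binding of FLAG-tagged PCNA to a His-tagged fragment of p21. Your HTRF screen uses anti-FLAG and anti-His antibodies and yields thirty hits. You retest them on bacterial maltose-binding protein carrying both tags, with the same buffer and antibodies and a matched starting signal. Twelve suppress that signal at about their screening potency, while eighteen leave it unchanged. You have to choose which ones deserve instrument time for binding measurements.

Before you discard anything on a counter-screen, ask whether the compound could have met its intended target in that well. Sometimes it could. If you put both tags on the target itself, a real ligand may change the signal, perhaps by changing how the tagged molecules associate. Activity without the partner would then be inconclusive. You would hold those hits for a matched tag-only control and test direct binding for any that spared it.

Now, what carries the tags here? It is maltose-binding protein, which is unrelated to either PCNA or p21. A compound cannot lower this signal by binding PCNA, because there is none in the well. What the two assays share is the tags, antibodies, buffer and optics, and similar potency in both points to interference or some other nonspecific effect.

So go ahead in the ordinary way. Drop the twelve, with no need for another control construct. Book the instrument for the eighteen, remembering that a clean counter-screen does not tell you where they bind, and follow confirmed binders with co-immunoprecipitation of the native complex.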